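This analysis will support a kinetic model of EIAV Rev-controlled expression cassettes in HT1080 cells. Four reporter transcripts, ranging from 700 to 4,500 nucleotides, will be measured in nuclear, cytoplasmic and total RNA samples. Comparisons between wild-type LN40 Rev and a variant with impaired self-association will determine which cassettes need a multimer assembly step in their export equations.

The variant will be L95D with a C-terminal SV40 nuclear localization signal, which partly corrects its localization without restoring self-association. Untagged L95D mislocalizes in human lines and fails even where poor multimerization is tolerated, so it could put a spurious assembly step into every equation.

Controls will be identically tagged wild type, no Rev, and the short mat transcript. Each cassette will be assessed individually, because deficits increase with length but follow no common threshold. Since even mat will show some loss, we will include the assembly step only where export is clearly more impaired than mat's.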